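Can an animal be fed and still go short? Mouse pups separated from their mothers and weaned early onto recovery gel are underweight, with raised stress hormone. On moistened chow they stay near normal. The gel is poor in protein and vitamins, so what gets attributed to the treatment possibly belongs to the background provisions.

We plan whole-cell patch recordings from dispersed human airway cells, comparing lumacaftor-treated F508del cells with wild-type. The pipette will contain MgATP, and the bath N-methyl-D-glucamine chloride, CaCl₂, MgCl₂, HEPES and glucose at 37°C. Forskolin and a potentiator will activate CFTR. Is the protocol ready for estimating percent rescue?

Like the gel, this bath is an incomplete substitute, and its deficiencies could be charged to the treatment under test. It has neither phosphate nor sodium. In intact epithelia, lumacaftor-rescued current is about 2.5- to 4-fold smaller without phosphate, whereas wild-type is spared, so the drug looks weaker even after normalisation. Unlike feeding, restoring phosphate can act within minutes, but only with apical sodium. Dispersed, dialysed cells may differ, so test before collecting data:

1. Replace the bath's N-methyl-D-glucamine with sodium, and suppress sodium channels with amiloride.
2. Add 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄. Set pH 7.4 at 37°C and inspect for precipitate.
3. Compare CFTRinh-172-sensitive currents with and without phosphate in both genotypes, matching potassium, chloride and pH.
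4. If corrected cells gain current, make the sodium and phosphate bath standard for every group.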